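Many laboratory processes have a point beyond which more effort buys less product. Expansion microscopy enlarges cells by tethering them to a swelling gel. Tether for hours instead of minutes with methacrolein, and dense structures no longer expand fully, probably because they are overfixed.

Or take bacteria producing smURFP, a protein that needs a pigment to fluoresce. Turn production up high and most copies emerge empty, probably because pigment cannot be made fast enough. Unrelated chemistry yields the same rise and fall.

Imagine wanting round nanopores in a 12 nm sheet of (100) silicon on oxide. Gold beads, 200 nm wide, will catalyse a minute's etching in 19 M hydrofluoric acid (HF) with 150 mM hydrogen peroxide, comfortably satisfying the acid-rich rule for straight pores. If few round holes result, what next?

With only one setting tried, a poor yield could lie on either side of the peak, and pushing harder may deepen the loss. Peroxide is this experiment's tethering time or production dial, and adding more would waste further chips.

It is, in fact, already too high. In silicon this thin the acid-rich rule falls short: the beads roam sideways, slicing slits under 10 nm wide and up to micrometres long, probably because oxide closes the downward route while oxidant remains abundant.

Cut the peroxide to 20 mM and leave the acid concentrated. That means fresh water, 49% HF and 30% peroxide at 160:320:1 by volume, for 60 seconds, with full precautions against this potentially lethal acid. Check by electron microscopy, and halve the peroxide if slits persist.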